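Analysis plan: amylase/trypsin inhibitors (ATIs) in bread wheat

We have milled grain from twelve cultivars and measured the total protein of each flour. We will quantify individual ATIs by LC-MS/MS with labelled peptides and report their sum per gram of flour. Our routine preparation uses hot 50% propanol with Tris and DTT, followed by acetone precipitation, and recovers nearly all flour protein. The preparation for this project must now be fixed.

We will extract 50 mg flour twice with 0.5 mL of 50 mM ammonium bicarbonate (pH 7.8, 30 minutes, room temperature) and vacuum-dry the pooled supernatants for digestion. We expect our routine preparation to give lower totals, under-recovering 0.19, 0.53 and the amylase/subtilisin inhibitor WASI without gaining CM types. Its bulk yield offers no reassurance, because the salt-soluble ATIs are only a few percent of flour protein. Since results differ between laboratories, we will first run representative flours through both preparations in replicate and compare each ATI.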